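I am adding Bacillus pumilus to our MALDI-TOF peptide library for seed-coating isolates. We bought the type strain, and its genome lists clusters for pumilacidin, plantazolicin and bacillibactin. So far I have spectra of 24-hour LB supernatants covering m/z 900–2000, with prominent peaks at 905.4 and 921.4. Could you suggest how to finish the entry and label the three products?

Keep pumilacidin off the entry unless you measure it. The type strain can lack it despite carrying the cluster, so labels copied from the genome may mislead you. Grow a confirmed pumilacidin producer and several of your isolates beside it.

You also need surface extracts, because pumilacidins mostly remain on cells. Your supernatant peaks fit sodium and potassium adducts of bacillibactin, which many species make. Its protonated ion, 883.4, lies below your scan.

Sample LB, tryptic soy and glucose–glutamate cultures between 8 and 72 hours, including agar cultures. Wash cells with 50% acetonitrile containing 0.1% trifluoroacetic acid. Measure washes and supernatants separately over m/z 800–3500, using cyano-hydroxycinnamic acid and positive reflector mode. Search the washes for plantazolicin near 1336.5 and pumilacidin's 14 Da ladder around 1050–1150, checking blanks, adducts and fragments.

If the ladder never appears, the producer shows it, and protein fingerprinting confirms your strain, write "not detected under these conditions." Trace production remains possible. Few strains have been characterised, so let your isolates show how representative this one is.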